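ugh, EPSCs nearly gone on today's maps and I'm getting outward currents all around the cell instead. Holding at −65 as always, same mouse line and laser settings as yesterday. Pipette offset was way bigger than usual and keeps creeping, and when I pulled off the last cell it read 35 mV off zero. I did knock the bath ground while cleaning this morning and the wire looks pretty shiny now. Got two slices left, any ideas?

You've almost certainly scraped the chloride coating off the ground wire. Bare silver drifts, so your cells are probably sitting well positive to −65, perhaps near −30 mV. That shrinks EPSCs and turns nearby inhibition into big outward currents.

1. Leave both slices in the holding chamber and swap in a spare Ag/AgCl pellet or chlorided wire. Otherwise, lightly sand and clean yours, put the silver end in household bleach for 15 to 30 minutes until it's evenly dark, and rinse well.
2. Make sure it's submerged and firmly connected, with any solder joint dry and clear of the bath.
3. Put a fresh pipette in flowing ACSF, zero it and watch for five minutes. The offset should be back to its usual size and drift no more than a millivolt or two.
4. If it still creeps, rechloride the pipette wire and check the ground lead for a break from the knock. A model cell will tell you whether the headstage is stable.

On the next cell, check the resting potential at break-in and try a few normally strong sites before running a full map, then read the offset again when you pull off. Exclude today's earlier maps, since you can't reliably correct for a drifting voltage, and use ACSF with your usual caged compound concentration so the remaining ones stay comparable.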